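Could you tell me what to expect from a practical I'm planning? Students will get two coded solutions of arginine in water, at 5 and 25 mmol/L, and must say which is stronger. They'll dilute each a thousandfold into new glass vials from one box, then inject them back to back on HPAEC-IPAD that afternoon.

Electrode aging is the usual worry, but it takes days, and your injections are consecutive.

More relevant is that an early peak can contain several substances, all credited to one. Blots overstate secreted amyloid precursor protein in that way, because the full-length form runs almost with it. Unwashed glass does add signal at arginine's position, roughly 0.6 µmol/L when fresh and more after storage, so accurate trace work calls for stored water blanks.

To spoil your exercise, though, the addition would have to reverse the order. Your vials will hold 5 and 25 µmol/L, and each will gain a similar small amount. Expect both peaks to be slightly enlarged, with one still several times the other. Use the glass as planned, and have the students pick the larger peak.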